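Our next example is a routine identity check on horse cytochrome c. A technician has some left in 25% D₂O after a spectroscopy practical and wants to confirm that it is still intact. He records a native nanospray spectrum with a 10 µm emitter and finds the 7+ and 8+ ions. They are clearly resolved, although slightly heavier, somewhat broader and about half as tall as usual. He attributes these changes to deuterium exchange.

You may remember that heavy water can all but abolish a protein's spectrum, probably by piling on sodium, and that we diagnose this against an H₂O control. That severe loss belongs to negative mode, however, and these ions are positive. Here, partial deuteration adds mass and widens the isotope distribution, which accounts for modestly shorter peaks. His reading is sound, and he has no need for finer emitters or extra activation. He should calculate the mass from the charge states as usual, allow for exchanged hydrogens and compare it with the expected value.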